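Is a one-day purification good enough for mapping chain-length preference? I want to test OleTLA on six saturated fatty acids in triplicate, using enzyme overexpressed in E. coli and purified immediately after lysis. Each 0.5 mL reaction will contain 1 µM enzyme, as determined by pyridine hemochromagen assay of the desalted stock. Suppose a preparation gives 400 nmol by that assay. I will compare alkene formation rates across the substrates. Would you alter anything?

I would leave it as it is. Strongly overexpressed OleTLA does purify with heme in only about half its molecules. That matters when you dose by protein mass, which overstates the catalyst present, or when heme-bound enzyme is in short supply. In those cases it pays to incubate the clarified lysate for 16 hours with 0.02 mg hemin per mg total protein, which yields about half as much again of the loaded form.

Your concentrations, however, come from pyridine hemochromagen, which measures heme. Empty protein never enters that number, so every reaction gets the intended 1 µM of heme-bound enzyme, and the comparison among chain lengths is undistorted.

Supply is no obstacle either. Six substrates in triplicate make 18 reactions at 0.5 nmol each, or 9 nmol altogether. Your supposed 400 nmol covers that more than forty times, with ample room for controls and repeats. An extra day would only enlarge the surplus.

Purify directly, dose by heme, and run your substrate panel.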